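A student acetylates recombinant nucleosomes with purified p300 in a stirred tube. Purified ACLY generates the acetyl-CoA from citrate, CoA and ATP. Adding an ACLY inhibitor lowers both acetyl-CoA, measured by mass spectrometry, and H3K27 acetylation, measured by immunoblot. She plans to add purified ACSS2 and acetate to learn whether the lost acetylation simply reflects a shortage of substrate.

Begin with what produces the band. At fixed nucleosome concentration, the initial acetylation rate is approximately v = Vmax × A/(Km + A), where A is the acetyl-CoA concentration around p300. Mass spectrometry reports the sample average. That average predicts v only if it represents what p300 encounters.

Inside cells, this can fail. In airway basal cells with impaired citrate export, ACSS2 plus acetate can worsen differentiation despite more total acetyl-CoA. Separate pools are the suspected reason, and rescue there should restore citrate.

This reaction, however, contains purified proteins in one stirred solution. Both enzymes release the same molecule into the same volume, so A equals the measured concentration whatever its source. The planned addition is valid.

She should keep the inhibitor present, supply sufficient acetate, CoA, ATP and magnesium, and titrate ACSS2 until acetyl-CoA matches the uninhibited reaction. She should then compare initial acetylation rates, including a control without acetate. Recovery indicates substrate shortage. A persistent deficit calls for testing the inhibitor directly on p300.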